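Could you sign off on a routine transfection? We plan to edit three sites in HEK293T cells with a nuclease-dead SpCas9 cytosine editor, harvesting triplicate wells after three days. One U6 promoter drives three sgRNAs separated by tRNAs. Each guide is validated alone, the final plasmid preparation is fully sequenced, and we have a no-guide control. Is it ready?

Repeated scaffolds can recombine during cloning, but your sequencing covers that. Seeing processing elements paired with a dead nuclease, I also asked whether they meet a need that exists only in vitro. That seems true of engineered, RuvC-dead Cas12j-8, which somehow edits from plain three-spacer arrays in these cells.

That shortcut, though, involves a protein whose entire guide is a direct repeat and a spacer. You have SpCas9 sgRNAs, with no such array. Cas9 doesn't cut its own guides apart even when fully active, so your tRNAs aren't replacing a lost activity. They are an established way to have cellular RNase P and RNase Z release sgRNAs.

Keep the cassette, transfect as planned, and measure editing at each site against your no-guide control.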